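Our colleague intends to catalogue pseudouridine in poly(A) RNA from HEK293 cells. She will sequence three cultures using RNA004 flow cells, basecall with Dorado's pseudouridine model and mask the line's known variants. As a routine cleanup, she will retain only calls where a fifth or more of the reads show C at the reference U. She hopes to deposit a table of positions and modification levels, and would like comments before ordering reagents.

The cleanup is the part to change. A position can be completely pseudouridylated and still yield just a few percent C on RNA004, while Dorado flags the great majority of its reads. Her cutoff is likely to remove most calls, and although nobody knows how many of those are real, it cannot sort the true ones from the false.

She should order reagents for an unmodified in vitro transcribed library and run it with the same model and thresholds. Because laboratories disagree on how the two signals behave, her first analysis should tabulate C fraction and Dorado occupancy, in cells and control, at several independently established, highly modified HEK293 sites with at least 20 reads apiece. High occupancy with little C settles the case for removing the cutoff. Clear excess C is worth retaining as corroboration. Low values for both would require a synthetic standard before she trusts negative calls.

For the catalogue, she should mask variants as planned and demand 20 reads that match the reference at each position. Occupancy is the share of these that Dorado marks as modified. Where many reads show C, she should add a second estimate counting them as modified reads, since neither version is known to be better. She should then subtract the control's false-positive rate for the 9-mer centred on the site and accept adjusted values of 20% or more. The subtraction will cost about a fifth of her calls.

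Dorado's estimates are unproven at partial occupancy and across contexts, so only independently supported sites merit a high-confidence label. She should expect little overlap with HEK293 chemical maps, which also disagree among themselves, and should not delete a site for being absent from one.

The plan should go ahead with the control added and mismatch recorded as a supporting column.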